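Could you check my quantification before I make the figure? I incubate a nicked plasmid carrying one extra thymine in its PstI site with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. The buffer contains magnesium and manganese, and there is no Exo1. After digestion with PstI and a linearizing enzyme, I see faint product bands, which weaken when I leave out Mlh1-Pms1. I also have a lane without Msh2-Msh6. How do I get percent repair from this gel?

You need another tube first. PstI can nick the insertion-free strand of your unrepaired site. If Mlh1-Pms1 has cut the opposite strand within about five nucleotides, the DNA usually separates into product-sized pieces without any synthesis. Few molecules do this, but with bands as faint as yours they could matter greatly. Dropping Mlh1-Pms1 or Msh2-Msh6 removes its nicks and hides the problem.

1. Repeat the complete reaction beside one lacking only polymerase δ. Keep Msh2-Msh6, every other protein, the nucleotides and both metals unchanged.
2. Digest both and calculate 100 × fragments / (fragments + full-length linear DNA).
3. Subtract the no-polymerase percentage, and show both raw values. The difference is approximate, since polymerase may truly repair some molecules counted as background.
4. Confirm once that this background disappears with endonuclease-dead Mlh1-Pms1.

Do not subtract your lane without Msh2-Msh6. That complex can restrain strand displacement by polymerase δ, so its absence can inflate background. To test mispair dependence, substitute Msh2-Msh6(F337A), which binds mispairs poorly but still restrains displacement. Mispair-dependent repair should vanish.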